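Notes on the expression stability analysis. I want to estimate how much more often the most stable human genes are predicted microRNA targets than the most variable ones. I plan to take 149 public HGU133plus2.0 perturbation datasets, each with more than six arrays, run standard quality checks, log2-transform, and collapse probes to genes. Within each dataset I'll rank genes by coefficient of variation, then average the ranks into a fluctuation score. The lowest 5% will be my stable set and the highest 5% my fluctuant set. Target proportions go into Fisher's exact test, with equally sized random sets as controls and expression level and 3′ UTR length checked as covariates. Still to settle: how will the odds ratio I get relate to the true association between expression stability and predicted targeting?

The odds ratio will be a fair estimate of the contrast I am after, namely predicted targeting in the most stable genes versus the most variable ones.

I wondered whether the arbitrary 5% cutoff would misrepresent that association. If targeting changes steadily with stability, the tails will give an odds ratio further from 1 than a median split would, and narrower tails will push it further still. That would mislead if I presented it as the effect across all genes, but my question is about the extremes. The cutoff is fixed in advance and takes no account of target status, so it cannot create enrichment where targeting is unrelated to the score.

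Precision should be adequate. Roughly 20,000 genes give about 1,000 per tail, and with moderate target proportions the 95% interval will extend roughly 20% either side of the odds ratio. Averaging over 149 datasets makes tail membership fairly insensitive to noise in any one experiment. The random sets will show whether stable genes are enriched, fluctuant genes are depleted, or both.

I will keep the cutoff and report the Fisher odds ratio as the lowest 5% versus the highest 5%, alongside a logistic regression estimate adjusted for expression level and 3′ UTR length. For “how much more often”, I will give the two target proportions and their ratio, since the odds ratio exceeds that ratio when enriched targets are common.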